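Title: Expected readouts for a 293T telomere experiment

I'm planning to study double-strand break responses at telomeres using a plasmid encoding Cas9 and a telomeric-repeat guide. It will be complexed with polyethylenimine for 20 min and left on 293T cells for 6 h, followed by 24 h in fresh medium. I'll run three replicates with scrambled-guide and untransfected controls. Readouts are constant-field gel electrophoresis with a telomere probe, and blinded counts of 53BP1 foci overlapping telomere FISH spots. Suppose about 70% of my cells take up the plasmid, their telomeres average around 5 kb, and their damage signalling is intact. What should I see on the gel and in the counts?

Follow a telomere from the first cut. At 5 kb it offers roughly 800 overlapping target sites, so Cas9 could keep trimming it until your probe has nothing to bind. To erase your result, though, that would have to happen at most cut ends within about a day of expression. Cas9 accumulates gradually, is hindered by chromatin and releases its products slowly, while repair competes with cutting. Expect a mixture of intact, shortened and occasionally undetectable telomeres.

The distal piece leaves the plug and hybridizes. Pieces that are recut or degraded to very small sizes may run off or blot poorly, so keep the run short enough to retain sub-kilobase DNA. The proximal stump stays in the well and, in fixed cells, recruits 53BP1 while usually keeping enough repeats for FISH. These losses should lower your numbers without removing the effect.

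You should see a telomere-positive smear, mostly around 5 kb and below, with the targeting guide, while both controls remain largely in the well. Overlapping 53BP1 and FISH foci should rise clearly, plausibly to several or more per nucleus, in up to about 70% of cells. Some FISH spots will be dimmer, so treat the counts as a lower bound on damaged telomeres.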